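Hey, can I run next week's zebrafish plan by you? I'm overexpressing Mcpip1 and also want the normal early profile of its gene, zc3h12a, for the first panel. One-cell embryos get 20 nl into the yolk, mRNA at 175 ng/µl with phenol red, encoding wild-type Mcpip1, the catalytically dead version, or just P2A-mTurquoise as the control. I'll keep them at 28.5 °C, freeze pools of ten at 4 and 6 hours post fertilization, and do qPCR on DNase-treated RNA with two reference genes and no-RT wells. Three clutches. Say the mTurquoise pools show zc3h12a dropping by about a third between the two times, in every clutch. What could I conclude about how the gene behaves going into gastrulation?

Let's start with what the control embryos receive. We multiply 20 nl by 175 ng/µl and get 3.5 ng of mRNA, against a usual few hundred picograms in 1 to 2 nl. An egg about 0.7 mm across holds roughly 180 nl, so we're also adding a tenth of its volume.

Could injection itself shift zc3h12a? We wouldn't worry much about a routine puncture, but this load can plausibly cause leakage, toxicity and developmental delay, and this gene responds to inflammatory stress. Between 4 and 6 hours, maternal transcripts are being cleared while zygotic transcription rises, so a modest delay or induction could change the ratio by as much as the third we're interpreting. All three clutches would share that bias, and reference genes wouldn't remove it.

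So we could conclude only that the transcript falls in heavily injected embryos. Maternal clearance makes a normal decline plausible, but its size and timing need testing. Let's build the first panel from uninjected siblings, confirming sphere and shield stages at collection. We should also check whether 20 nl is a typo, calibrate the drop to 1 to 2 nl, titrate the mRNA, and confirm that mTurquoise embryos match the uninjected ones.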